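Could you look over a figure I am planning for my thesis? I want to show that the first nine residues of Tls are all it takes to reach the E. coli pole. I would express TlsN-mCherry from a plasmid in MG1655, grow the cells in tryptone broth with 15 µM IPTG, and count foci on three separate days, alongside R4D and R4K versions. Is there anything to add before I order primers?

Yes, add monomeric superfolder GFP with arginine at 206, and base your claim on that fusion. Under your conditions, TlsN forms polar foci with mCherry but almost none with this tag. Your mutants would show only that the peptide is necessary.

Alongside it, make two dimerizing versions of the GFP fusion, R206A and N149Y, leaving linker, plasmid and induction unchanged. Either brings the foci back. Count the fraction of cells with foci, using full-length Tls on the monomeric tag as your positive control. With that pattern, title the figure "TlsN is sufficient for polar localization when dimerized."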